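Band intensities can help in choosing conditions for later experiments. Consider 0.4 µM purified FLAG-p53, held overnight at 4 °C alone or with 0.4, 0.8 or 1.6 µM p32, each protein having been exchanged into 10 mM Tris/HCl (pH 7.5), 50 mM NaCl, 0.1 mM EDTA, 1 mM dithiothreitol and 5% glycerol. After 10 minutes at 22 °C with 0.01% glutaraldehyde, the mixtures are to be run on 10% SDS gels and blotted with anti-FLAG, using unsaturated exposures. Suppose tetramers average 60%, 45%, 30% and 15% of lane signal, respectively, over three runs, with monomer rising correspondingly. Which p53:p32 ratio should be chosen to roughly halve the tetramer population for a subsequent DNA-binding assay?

Let's first see whether p32 could weaken the tetramer band just by using up the cross-linker. Glutaraldehyde at 0.01% is about 1 mM, or 2 mM aldehyde groups. Allowing roughly 20 amines per p32 chain, our highest dose adds about 30 µM amine. To starve the reaction we would need to consume a substantial fraction of the reagent, and p32 can take only a few percent.

The bigger competitors are 10 mM Tris, roughly a fifth of it unprotonated, and 1 mM dithiothreitol. They may lower cross-linking efficiency, but both proteins were exchanged into the same buffer, so every tube has the same load. They cannot generate a trend with p32, and the 60% control band shows that enough reagent survives. We should simply treat that figure as captured tetramer, probably an underestimate of the true fraction.

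Could p32 instead be moving tetramers into larger cross-linked complexes? We would then find the missing signal higher up the lane, whereas it reappears as monomer. That fits fewer p53 subunits being in contact, and the overnight incubation gives them time to exchange.

Relative to p53 alone, we retain 75%, 50% and 25% of the tetramer signal at 1:1, 1:2 and 1:4. We should therefore choose 1:2 p53:p32, meaning 0.4 µM p53 with 0.8 µM p32. Because assembly depends on concentration, we should carry those concentrations, the buffer and the preincubation into the DNA-binding assay as closely as possible, omitting the glutaraldehyde.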